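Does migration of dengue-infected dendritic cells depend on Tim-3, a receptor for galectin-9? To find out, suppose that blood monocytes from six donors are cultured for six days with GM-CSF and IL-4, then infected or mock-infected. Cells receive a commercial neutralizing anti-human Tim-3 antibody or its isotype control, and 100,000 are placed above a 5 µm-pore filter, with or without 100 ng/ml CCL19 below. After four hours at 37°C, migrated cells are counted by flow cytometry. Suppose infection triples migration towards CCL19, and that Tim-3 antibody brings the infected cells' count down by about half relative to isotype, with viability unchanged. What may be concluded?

An antibody that failed to recognize Tim-3 on these cells could hide the receptor's contribution, but that would produce no difference from isotype. You see a halving, and monocyte-derived dendritic cells normally express Tim-3, so failed binding is not a credible concern. Incomplete blockade would only make you underestimate its role.

The antibody could also reduce counts nonspecifically, through Fc receptor engagement or by clumping cells above the pores. The isotype largely covers Fc binding, and unchanged viability argues against killing. Clumping would have to trap about half the would-be migrants, which is unlikely with a soluble blocking antibody and easy to see under the microscope.

You can reasonably conclude that Tim-3 contributes to the CCL19-directed migration of cells from dengue-infected cultures. If mock migration is 1, infection raises it to 3 and blockade lowers it to about 1.5. Your antibody-treated mock cells will show whether this dependence is particular to infection, and the wells without CCL19 will show whether general motility is also affected. The result does not establish galectin-9 as the responsible ligand, since Tim-3 has others, or that the remaining migration is independent of Tim-3.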